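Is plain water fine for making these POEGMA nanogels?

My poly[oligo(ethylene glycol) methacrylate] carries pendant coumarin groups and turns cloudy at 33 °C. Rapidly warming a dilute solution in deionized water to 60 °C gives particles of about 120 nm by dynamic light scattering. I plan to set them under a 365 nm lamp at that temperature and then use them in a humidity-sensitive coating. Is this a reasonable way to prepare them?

Yes, it is. Collapse from water becomes a problem when crosslinking needs a small dissolved reagent, such as a dithiol, that may be left outside the particles. People then drip the polymer and reagents together from tetrahydrofuran into hot water. Your coumarins are already on the chains and dimerize with each other under light, so nothing needs to diffuse in. Heat and irradiate as planned. Afterwards, cool a sample below 33 °C to confirm that the exposure was sufficient. The particles should swell, keep scattering, and shrink on rewarming.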